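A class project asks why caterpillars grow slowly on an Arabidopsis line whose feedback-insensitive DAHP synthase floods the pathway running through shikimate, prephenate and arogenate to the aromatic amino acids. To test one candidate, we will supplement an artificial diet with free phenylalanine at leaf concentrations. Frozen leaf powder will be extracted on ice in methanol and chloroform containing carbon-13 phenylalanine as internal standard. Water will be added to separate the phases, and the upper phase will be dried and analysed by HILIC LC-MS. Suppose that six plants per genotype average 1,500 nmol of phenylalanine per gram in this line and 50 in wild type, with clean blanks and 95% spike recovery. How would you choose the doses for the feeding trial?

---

Taken directly, the measurements suggest diets containing 50 and 1,500 nmol per gram, the latter being about 0.25 mg of phenylalanine per gram. This assumes fresh weights and that the phenylalanine measured was present as such in the leaf.

Contamination is unlikely given the clean blanks. Extraction losses and ion suppression are covered by the labelled standard and good recovery. Protein breakdown should be slight in cold methanol and chloroform, and would hardly explain a thirtyfold difference between genotypes.

Formation from a precursor is harder to dismiss. This line floods the pathway, so arogenate may accumulate along with the end product. It is a known chemical property of arogenate that it loses carbon dioxide and water under even mildly acidic conditions, giving phenylalanine. No acid is added here, but nothing buffers the extract either. Vacuolar acids enter the upper phase along with arogenate and become concentrated during drying, when the protection of the ice may also be lost. Any phenylalanine formed would be indistinguishable from the native compound. Blanks contain no precursor, and a phenylalanine spike is recovered equally well whether conversion occurs or not. Wild type offers no correction, since its precursor pool is probably small.

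The value of 1,500 could therefore represent phenylalanine plus converted arogenate. A real increase is likely, but its size is uncertain, and the error could be severalfold. The caterpillar cannot be assumed to perform the same conversion, because its midgut is typically alkaline. A diet matched to an inflated value could implicate phenylalanine at a dose the leaf never supplies.

The doses should wait for one comparison. Split the remaining powder from both genotypes and extract it by the present method and with the extract kept mildly alkaline, around pH 9, through drying and reconstitution. If the results agree, use 50 and 1,500. If the alkaline result is lower, use that as the leaf concentration. In either case, feed unsupplemented diet and additions matching wild type, the verified high value, and one third and three times that value.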